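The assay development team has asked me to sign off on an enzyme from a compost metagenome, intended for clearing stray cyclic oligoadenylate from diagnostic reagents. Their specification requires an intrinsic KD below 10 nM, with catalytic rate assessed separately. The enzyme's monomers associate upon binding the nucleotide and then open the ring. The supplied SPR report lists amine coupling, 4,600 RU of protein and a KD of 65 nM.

Rejecting it now could discard an enzyme that meets the specification. Closely packed monomers can assemble and cut the nucleotide, and the fit reads product loss as fast unbinding, potentially raising KD well over tenfold. I will keep halving the coupling concentration until the native ligand's KD levels off, testing a verified non-cleavable analogue on every surface. If the analogue is steady and agrees with that plateau, I will judge the plateau against 10 nM. How widely this bias occurs is uncertain, so I cannot simply rescale their number.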